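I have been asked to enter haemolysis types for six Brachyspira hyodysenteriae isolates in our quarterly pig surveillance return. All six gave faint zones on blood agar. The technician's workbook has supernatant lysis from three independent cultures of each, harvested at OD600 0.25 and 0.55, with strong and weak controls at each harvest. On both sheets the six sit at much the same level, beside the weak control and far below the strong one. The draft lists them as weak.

Haemolysis in this species can rise with culture density differently from strain to strain. That causes trouble when a weak call rests only on agar and a thin culture, because the isolate may match the strong reference once it grows denser. Here, though, I already have readings at 0.55 with matched controls. None of the six closes the gap, and their activity is not climbing, so I have no reason to request further cultures. I will enter all six as weakly haemolytic, as drafted, and send the return.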